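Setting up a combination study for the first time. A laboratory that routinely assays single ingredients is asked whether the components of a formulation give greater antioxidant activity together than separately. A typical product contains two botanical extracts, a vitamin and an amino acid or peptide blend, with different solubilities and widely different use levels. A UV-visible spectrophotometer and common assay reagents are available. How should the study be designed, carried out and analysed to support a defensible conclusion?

Compare the measured dose response of the mixture, at its formulation ratio, with the response predicted from its ingredients by dose addition. Synergy means exceeding that prediction, so simply outperforming each ingredient is insufficient. Use ABTS as the main assay because it accommodates both water-soluble and fat-soluble materials.

Prepare stocks in water or ethanol, keeping the final solvent composition identical throughout and checking for precipitation. Test each ingredient, the full blend and four blends each lacking one ingredient, with the others unchanged. Use six to eight concentrations spanning roughly 10 to 90% inhibition. If an interaction appears, test the implicated pairs at 1:3, 1:1 and 3:1 by potency, since a dominant ingredient can conceal effects at actual use levels.

Generate the radical from 7 mM ABTS and 2.45 mM potassium persulfate for 12 to 16 hours in darkness, then dilute to an absorbance of 0.70 at 734 nm. Add 50 µL sample to 1 mL reagent and read at 30 minutes, checking a time course first because peptides can react slowly. Keep pH consistent, and include solvent controls, sample colour blanks and Trolox standards. Run triplicates in random order on at least three days with fresh stocks. A sham combination of Trolox with itself usefully shows how much apparent synergy arises from error alone.

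Fit the curves and calculate the combination index at 50% inhibition: divide each ingredient's concentration in the mixture at that point by its own IC50, then sum the fractions. Set the criterion beforehand, for example an index below 0.9 with a 95% confidence interval, calculated across days, that excludes 1. Values near 1 indicate additivity and higher values antagonism. For an inactive ingredient, test whether it shifts the IC50 of the remainder. Avoid adding inhibition percentages, because they saturate.

Check the amino acid or peptide blend for thiols such as cysteine, N-acetylcysteine or glutathione, and avoid FRAP if they are present. They respond weakly alone in FRAP but can double a phenolic's signal or more, an assay bias easily mistaken for synergy. ABTS can show smaller deviations in either direction, whereas CUPRAC is close to additive for small thiols with phenolics. Extracts may behave differently from pure compounds, so compare each with the blend, separately and mixed, in ABTS and CUPRAC.

Confirm positive findings with CUPRAC (using pH 7 urea buffer if proteins are present), or a lipid oxidation assay for oils and emulsions. Limit the conclusion to the ratios and assays tested, since chemical synergy does not establish a benefit in use.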